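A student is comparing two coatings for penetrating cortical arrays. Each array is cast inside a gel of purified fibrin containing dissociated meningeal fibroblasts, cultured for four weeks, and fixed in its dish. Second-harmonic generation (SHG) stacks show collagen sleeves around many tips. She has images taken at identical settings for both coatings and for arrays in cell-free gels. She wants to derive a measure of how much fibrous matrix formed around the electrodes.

Subtract the background and count the collagen around the tips as new deposition. This follows from the possible sources of the signal.

SHG reveals fibrillar collagen regardless of its age. For any tip, we can therefore write:

Collagen present = collagen newly deposited + native collagen.

On an array pulled from cortex, the second term can be large, because pia may come away and drape over the tips. Separating the terms then calls for matching vessels to a photograph taken before implantation, followed by checking recordings for evidence of penetration.

Here the starting materials were purified fibrin and dissociated cells. No pial membrane was present, so the second term is effectively zero and the usual interpretation holds.

Choose a threshold from the cell-free gels, which capture background from the gel and device. Within an equally thick shell around each tip, calculate:

Collagen fraction = voxels above threshold / all voxels in the shell.

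Average the tips within each array, since they share one culture, and compare coatings using independent gels as replicates.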